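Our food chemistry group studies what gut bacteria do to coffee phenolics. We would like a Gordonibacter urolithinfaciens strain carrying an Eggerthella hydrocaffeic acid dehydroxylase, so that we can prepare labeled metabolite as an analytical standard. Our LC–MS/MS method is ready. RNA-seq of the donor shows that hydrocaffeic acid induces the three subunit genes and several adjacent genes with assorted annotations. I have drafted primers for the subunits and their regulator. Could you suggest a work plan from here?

Widen the amplicon before you do anything else. Those adjacent genes respond to your substrate, which is a better reason to include them than any annotation is to exclude them. For the related dopamine enzyme, a helicase-domain protein and a hypothetical protein are among five indispensable accessories, although the predicted membrane anchor is unnecessary. Subunits and regulators alone leave that enzyme inactive in your host.

First, mark every induced neighbor and clone the entire block with its regulator and native promoters. Compare related clusters to check the ends. If the enzyme sits in a row of dehydroxylases, also take any shared accessory genes at the end of the row, even if they are uninduced. Do not substitute a set from another locus, because these sets are not reliably interchangeable.

Next, incubate the transformant and an empty-vector strain anaerobically with unlabeled substrate, and measure product by LC–MS/MS. The control matters because Gordonibacter has its own catechol dehydroxylases.

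Finally, commit labeled material once conversion is confirmed. The dopamine gene list may not transfer exactly, so test individual deletions if you need a smaller plasmid.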